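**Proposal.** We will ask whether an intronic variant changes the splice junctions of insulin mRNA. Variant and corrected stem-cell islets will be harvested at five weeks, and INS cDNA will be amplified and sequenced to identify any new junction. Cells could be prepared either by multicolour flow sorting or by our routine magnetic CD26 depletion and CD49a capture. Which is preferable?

**Review.** Marker-defined samples can include other lineages whose properties are then misattributed, much as a zebrafish macrophage reporter also counts some neutrophils at wounds. Your magnetic fraction may well contain δ cells. Labs differ on this, and anyone assigning its whole transcriptome to β cells should check by staining insulin with somatostatin.

To mislead you, though, the extra cells must contribute to the readout. You will read only insulin transcripts, which somatostatin-only δ cells don't appreciably supply. Their RNA could dilute the template, but cannot create a junction in it. Flow sorting would cost time without changing the answer, so use the routine magnetic preparation.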